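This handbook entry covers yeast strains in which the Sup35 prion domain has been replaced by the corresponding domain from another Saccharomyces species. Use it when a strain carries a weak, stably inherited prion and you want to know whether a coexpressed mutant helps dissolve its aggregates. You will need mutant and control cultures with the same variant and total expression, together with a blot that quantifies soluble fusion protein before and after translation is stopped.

1. Measure the control's decline first, because aggregates keep capturing monomer and this fusion's baseline is untested.
2. Split at least five cultures per strain between cycloheximide with and without 3 mM guanidine hydrochloride, which inhibits Hsp104.
3. Calculate after/before soluble ratios at about 100 minutes.
4. Require the mutant's ratio to significantly exceed the control's. It need not exceed 1, because release may only cancel the decline.
5. Require guanidine to significantly lower the mutant's ratio and restore the decline, because this argues against failure to incorporate.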